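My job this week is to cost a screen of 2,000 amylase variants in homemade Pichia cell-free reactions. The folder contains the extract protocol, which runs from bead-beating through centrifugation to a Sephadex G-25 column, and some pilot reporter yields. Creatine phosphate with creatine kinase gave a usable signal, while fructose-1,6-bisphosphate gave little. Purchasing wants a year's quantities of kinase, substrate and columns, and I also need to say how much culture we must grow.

Every quantity depends on the yield per reaction, and the pilot only gives me that for column-treated extract. Creatine phosphate brings its own enzyme. Fructose-1,6-bisphosphate (FBP) needs the extract's glycolysis, and G-25 probably removes small molecules that keep it running. In unfiltered Pichia extract, FBP can give roughly double the creatine phosphate yield, which would take both kinase and columns off my order. The evidence is thin, so I need a check before I budget.

1. Above all, I will make extract that skips the column, since adding back NAD and phosphate does not seem to repair the loss. Each gram of washed cells gets 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. I will bead-beat cold with 0.5 mm zirconia beads for two 15-second cycles, then spin at 1,500 g for five minutes and 8,000 g for ten.

2. I will desalt one portion and try both sources in both portions, at 20 mM with 35% lysate, using one reporter and no-template blanks.

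3. In the crude portion, I will run all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, in triplicate. NAD can reduce yield here, so I will buy only what helps.

4. I will vary FBP, magnesium, buffer, potassium and nucleotides in a central composite design, fitting squared and pairwise terms. My starting point is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Creatine phosphate gets its own tuning.

5. I will check lack of fit and predicted R², then repeat the best recipes in fresh batches.

If crude extract with FBP at least ties, I will cost that system. The confirmed yield will set the reaction volume, and the total lysate required will set the culture size.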